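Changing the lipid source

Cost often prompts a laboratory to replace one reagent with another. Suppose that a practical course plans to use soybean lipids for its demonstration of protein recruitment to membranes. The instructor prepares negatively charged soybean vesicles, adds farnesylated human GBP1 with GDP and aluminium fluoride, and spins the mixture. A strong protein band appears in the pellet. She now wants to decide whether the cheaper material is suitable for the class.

Neither the charge nor the pellet settles the matter. Activated GBP1 can tuck its lipid anchors into its own polymers, which sediment unaided. Even anionic Folch fraction I yields mostly free discs and stacks, with or without added phosphatidylserine or PI(4,5)P2. Brain polar lipid extract, or Folch containing 25% cholesterol, supports binding. These preferences are thinly documented and differ among laboratories, so test the soybean batch directly, with polar extract as a positive control.

Prepare 100 nm vesicles containing 0.5% rhodamine-PE. In magnesium buffer, combine 0.5 mg/ml lipid with 10 µM GBP1 carrying Alexa Fluor 488 near its C-terminus. Excite at 495 nm, remove the directly excited acceptor signal, and calculate the FRET ratio I590/(I590 + I520). Repeat after 10–15 minutes at room temperature with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF.

Adopt the substitute only if the ratio clearly rises and negative staining of a tenfold dilution shows fringed vesicles. A lipid-free reaction will show what the unbound polymers look like.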